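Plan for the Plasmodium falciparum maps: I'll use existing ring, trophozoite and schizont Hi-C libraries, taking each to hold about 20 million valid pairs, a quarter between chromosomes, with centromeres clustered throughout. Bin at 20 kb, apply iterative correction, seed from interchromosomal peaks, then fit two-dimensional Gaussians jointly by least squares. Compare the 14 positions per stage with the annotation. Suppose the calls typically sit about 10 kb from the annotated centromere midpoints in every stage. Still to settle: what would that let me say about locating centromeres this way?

Counting noise is the first thing I would size up. A 23 Mb genome gives roughly 1,150 bins and 600,000 interchromosomal bin pairs, so five million contacts provide about eight counts per pair, with more at centromeric peaks. A single pixel is noisy, but each peak covers several pixels, and each centromere is constrained by 13 partners. Each position therefore rests on roughly thousands of contacts. Sampling might move a call by a few kilobases, but it is unlikely to move it by several bins, and your agreement with the annotation would already include that error.

From the parasite's side, a centromere is held near its partners as the nucleus grows, replicates and divides, until crosslinking captures the arrangement. Dispersal before fixation would erase the signal, but you are taking clustering to persist, and somewhat looser clustering would mostly broaden a peak without moving it. Telomeres and internal var clusters also meet across chromosomes and could attract a seed or skew a nearby fit. Choosing the wrong cluster would usually produce an error of many bins, so it cannot be common if the typical error is 10 kb. Listing all 14 errors per stage will expose any exceptions.

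You could say that this method locates P. falciparum centromeres to typically about 10 kb, or half a bin, in all three blood stages at this depth. Because the seeds come from the contact maps, the annotation provides a fair test. The centromeres themselves are only about 2 kb long, so the calls identify their neighbourhoods without defining their boundaries. Report the median and maximum error for each stage, and expect the result to carry over only where centromeres cluster and coverage is comparable.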